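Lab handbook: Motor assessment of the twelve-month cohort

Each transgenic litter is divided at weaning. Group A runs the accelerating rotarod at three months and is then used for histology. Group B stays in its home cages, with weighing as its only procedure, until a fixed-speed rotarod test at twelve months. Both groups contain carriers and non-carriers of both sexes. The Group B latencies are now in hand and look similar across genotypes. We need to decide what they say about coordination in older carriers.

Compare the Group B genotypes directly and report the outcome at face value.

1. Confirm the animal numbers against the allocation sheet. Earlier rod sessions, even months before, can let impaired mice catch up through practice and make equal latencies ambiguous. Here only Group A had those sessions. Group B met the rod at twelve months, so no additional cohort or unfamiliar task is needed.
2. Plot latency by speed, trial and sex, because an average can conceal a brief or sex-specific difference. Note how many runs reached the cutoff, since those runs cannot separate good performers.
3. Fit the standard model with genotype, sex and speed, including mouse as a random effect. Repeated runs by one animal are not independent observations.
4. State the estimated genotype difference and its confidence interval, which shows how small a deficit could have escaped detection.
5. If no difference emerges, record that previously untested carriers showed no detectable rotarod impairment at twelve months. This supports preserved coordination on this task, because earlier training cannot account for their performance.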